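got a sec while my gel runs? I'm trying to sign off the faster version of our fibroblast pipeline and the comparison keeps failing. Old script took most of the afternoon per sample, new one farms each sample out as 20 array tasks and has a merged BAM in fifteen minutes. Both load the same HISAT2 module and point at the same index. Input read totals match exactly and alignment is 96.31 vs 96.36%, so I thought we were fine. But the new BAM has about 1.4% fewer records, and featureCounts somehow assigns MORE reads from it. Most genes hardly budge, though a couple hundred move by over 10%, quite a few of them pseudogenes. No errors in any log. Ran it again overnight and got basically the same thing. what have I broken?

Probably nothing in your code. By default, HISAT2 remembers splice sites it finds during a run and uses them to align later reads. Each of your tasks now learns from only a twentieth of the sample, so it knows fewer junctions and probably misses some alternative placements. A read that used to match both a spliced parent gene and its processed pseudogene can now map uniquely to the pseudogene. That would give you fewer secondary records and more assigned reads, since featureCounts skips multimappers by default, while the alignment rate barely moves. Those reads only look unique, so don't take the extra assignments as better accuracy.

For a quick check, run samtools flagstat on both BAMs. Primary totals should match, with the missing 1.4% coming from secondary alignments. If the primary totals differ, look instead for a filter or merge difference, such as --no-unal or a MAPQ cutoff, in the @PG header lines. To confirm the cause, align a few million reads both whole and split, with and without --no-temp-splicesite. If junction learning is responsible, the counts should differ by default and be essentially identical with the flag.

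Giving every task the same junction list should remove the difference and keep the speed. Make it from your GTF with hisat2_extract_splice_sites.py, pass it with --known-splicesite-infile, and keep --no-temp-splicesite on. Don't use that last flag alone in production with an unannotated index, because you'd get consistent results with worse junction alignment. If novel junctions matter, do a first pass with --novel-splicesite-outfile, pool the lists across chunks, and supply them to a second pass with --novel-splicesite-infile. The simpler fallback is one task per sample with more threads.

For sign-off, check that the fix worked by comparing whole and split runs of one full sample under the new settings, including unique and secondary counts, and look at a couple of the affected parent and pseudogene pairs in IGV. Don't expect an exact match to the old BAMs, and realign any older samples that will share an analysis with new ones, or you'll build in a batch effect.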